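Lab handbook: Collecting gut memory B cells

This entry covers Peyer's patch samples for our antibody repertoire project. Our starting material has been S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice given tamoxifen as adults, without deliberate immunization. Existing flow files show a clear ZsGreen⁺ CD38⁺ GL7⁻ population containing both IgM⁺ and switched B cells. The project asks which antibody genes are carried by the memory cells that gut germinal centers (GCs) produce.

The only evidence of GC origin in those files is the S1pr2 label, which also marks activated cells that become memory directly. After protein immunization, these can be about half of labeled memory, even with late tamoxifen. Peyer's patches contain both kinds, so separate them by division history.

1. Cross in Vav-tTA and Col1a1-tetO-H2B-mCherry to record divisions. Keep ZsGreen, because tdTomato overlaps with mCherry.
2. Inject 2 mg doxycycline intraperitoneally, then provide 1 g/L in water with 5% sucrose for six days. This stops mCherry synthesis, so each division halves the signal.
3. Gavage tamoxifen three days after the injection, so dilution is underway before labeling. Harvest three to ten days later.
4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Put viability dye, CD4, CD8, NK1.1, and F4/80 in near-infrared to exclude unwanted cells together.
5. Gate live, dump-negative singlets, then B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ cells, to obtain labeled memory.
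6. Set each mouse's mCherry boundary between its follicular cells and its CD38⁻ GL7⁺ CD95⁺ GC cells, which provide high and low references. Low means at least four divisions.
7. Collect low cells as predominantly GC-derived and high cells as GC-independent. Add no isotype gate, which can discard over half the target, or antigen gate, which can favor contaminants.
8. Confirm that nearly all GC cells are low, that high memory is almost entirely unswitched, and that low memory has more mutations, CD80, and PD-L2. Division is only a proxy, and strong extrafollicular proliferation can blur it.

Results are mixed across laboratories, and the schedule and proportions come from protein immunization. Run these checks on a pilot gut sample before committing a cohort.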